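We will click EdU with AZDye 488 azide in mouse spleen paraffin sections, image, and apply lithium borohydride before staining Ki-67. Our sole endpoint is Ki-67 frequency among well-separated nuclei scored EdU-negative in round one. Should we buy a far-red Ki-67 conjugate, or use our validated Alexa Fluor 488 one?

The latter choice puts a new stain where an old one may linger. Signals often weather conditions thought to ruin them, as RNA does in spiders stored for years in ethanol. Clicked AZDye 488 does survive repeated borohydride in such sections, unlike similar dyes on antibodies, so EdU-labeled nuclei will look Ki-67-positive regardless of their state.

To bias an answer, however, those nuclei must enter the count, and your endpoint excludes them using the first image. The nuclei that you score have no EdU signal to carry over. A separate channel would matter for measuring double positives, but adds nothing to this question. Use the validated green antibody.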